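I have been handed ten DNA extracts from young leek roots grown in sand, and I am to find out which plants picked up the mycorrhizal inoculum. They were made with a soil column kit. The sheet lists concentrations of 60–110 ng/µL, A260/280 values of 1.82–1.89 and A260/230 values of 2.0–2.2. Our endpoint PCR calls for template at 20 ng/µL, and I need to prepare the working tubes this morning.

Most people would dilute straight from the readings and run the PCR, and that is right here. Absorbance misleads when roots such as mature coffee leave ultraviolet-absorbing compounds in the extract, inflating the concentration and making usable DNA look hopeless. My ratios show no sign of such carryover, so I have no reason to distrust the sheet. I will divide each reading by 20 to get its dilution factor, use 2 µL per 25 µL reaction, and include my usual positive and no-template controls.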